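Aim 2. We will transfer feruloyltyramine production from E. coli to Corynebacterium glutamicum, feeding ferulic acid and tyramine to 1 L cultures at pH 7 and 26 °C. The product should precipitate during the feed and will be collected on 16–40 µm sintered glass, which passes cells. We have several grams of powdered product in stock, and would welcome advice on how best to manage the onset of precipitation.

Review. This aim depends on a solid that forms in a living culture and must then drain on a coarse filter. The customary advice is to add seeds, so that little excess builds up in solution. But a powder offers a great many places to grow, and the same mass divided among more particles can make a tighter cake.

Your stock powder would supply those places. In E. coli, seeding with pure or crude product removes the supersaturation spike but worsens filtration, probably for this reason, without raising the titer or preventing a temporary drop in respiration. The evidence is thin, and for your host this is only a suspicion. Still, seeding from the outset could make a workable process look unfilterable.

Please specify an unseeded start, allowing the product to supersaturate and nucleate by itself. Follow dissolved product and off-gas CO2 to learn whether this host recovers from the overshoot as E. coli does. Filter on the day of harvest, recording time and recovery. Try seeds only if that fails, and judge them against an unseeded control on those same two measures.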